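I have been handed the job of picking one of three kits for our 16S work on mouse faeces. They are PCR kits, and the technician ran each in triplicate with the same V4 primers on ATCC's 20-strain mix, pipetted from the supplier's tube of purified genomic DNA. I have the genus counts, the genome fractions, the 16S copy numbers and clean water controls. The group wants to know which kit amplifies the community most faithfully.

I should rank the kits by how closely they reproduce this standard and take the best consistent performer.

Does the product give me any reason to hesitate? ATCC's 20-strain whole-cell mix can show a severalfold Bacillus excess even with good extraction methods. If I were comparing extractions on those cells, I would want another supplier's cell mock before trusting a ranking. But our tube held purified DNA. We lysed nothing, so an oddity of the cell preparation cannot have entered these counts, and a second cell mock would not help with this question.

I will multiply each genome fraction by its 16S copy number and divide by the sum to get expected shares. Then I will calculate genus ratios and Bray-Curtis dissimilarity for each replicate, hoping for most genera to fall within about 1.5-fold. If Cutibacterium is low throughout, the shared V4 primers are the likely reason.

The lowest average dissimilarity wins, with price deciding if the gap is within replicate scatter. My recommendation will cover amplification, which is what the group asked about.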